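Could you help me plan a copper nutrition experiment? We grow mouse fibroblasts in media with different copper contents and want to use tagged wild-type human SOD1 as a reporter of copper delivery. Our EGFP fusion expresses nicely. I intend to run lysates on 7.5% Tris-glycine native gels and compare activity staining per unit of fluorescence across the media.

Clear bands form wherever any SOD1 removes superoxide, whereas fluorescence comes only from your reporter. On these gels, the EGFP fusion migrates so near mouse SOD1 that you would mix both enzymes' responses to copper.

Build the reporter with tdTomato, reserving EGFP for imaging and denaturing immunoblots. Scan each gel, stain with NBT/riboflavin, and divide background-subtracted reporter clearing by its fluorescence, leaving out the mouse band. This advice rests on qualitative evidence from one cell line, so first confirm that untransfected fibroblasts and an inactive fusion give no clearing at the reporter's positions.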